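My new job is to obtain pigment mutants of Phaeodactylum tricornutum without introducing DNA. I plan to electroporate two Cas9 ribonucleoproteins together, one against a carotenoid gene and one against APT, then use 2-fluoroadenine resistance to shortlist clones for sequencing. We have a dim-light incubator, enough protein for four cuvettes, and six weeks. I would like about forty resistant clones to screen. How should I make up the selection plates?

Light damage to pigment mutants is the obvious worry, but the dim incubator should take care of that.

What I really have to decide is how to choose a medium for cells that I don't yet possess. It is tempting to reason from the pathway and try ingredients on the parent strain. Neither approach measures whether a freshly edited cell will form a colony, so both can reject something useful.

Adenine is the ingredient I would reject. APT knockouts lack its salvage enzyme and make their own purines, it might shield unedited cells from the drug, and it visibly harms the wild type. Yet leaving it out would cost me knockouts, and with them some of the rarer clones edited at both genes.

I couldn't have deduced this, and the mechanism is unknown, but adenine substantially improves recovery while selection remains effective. So I will rest the cells for two days, then plate everything at several densities on half-salinity L1 agar with 10 µM 2-fluoroadenine and 5 mg/L adenine free base. The size of the gain is not well established, so I will divide the first cuvette between plates with and without adenine. Guide-free controls should stay clear on both. After at least two weeks, I will restreak and genotype both alleles of each gene.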